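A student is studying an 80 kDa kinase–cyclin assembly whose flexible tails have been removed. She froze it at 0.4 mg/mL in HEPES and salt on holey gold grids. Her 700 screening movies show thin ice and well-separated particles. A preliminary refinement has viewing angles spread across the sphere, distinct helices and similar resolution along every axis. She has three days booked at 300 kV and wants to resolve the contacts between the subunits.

**When would a sample of this kind need reformulating before a long collection?**

It would need attention if most particles presented the same face to the beam, as small kinase–cyclin complexes can, probably by sticking to the air–water interface. Viewing angles then cluster, and the density streaks in one direction. In that case, refreezing with about 200 µM of a lysine-rich cryo-EM additive peptide is worth testing against an untreated control.

**Which observation decides the matter for her?**

Her refinement already covers the sphere of views and has comparable resolution in all directions. Thin ice and separated particles could not have established that, but the 3D result measures it directly on the grids she will use. There is no orientation problem for an additive to correct.

**What should she do with her booking?**

She should collect on the screened grids as planned. Suitable settings are about 0.5 Å per pixel, 70 electrons/Å² and 0.8–1.8 µm underfocus. Because small particles give weak signal, she should record as many good movies as time allows, then refine and model the interface normally.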